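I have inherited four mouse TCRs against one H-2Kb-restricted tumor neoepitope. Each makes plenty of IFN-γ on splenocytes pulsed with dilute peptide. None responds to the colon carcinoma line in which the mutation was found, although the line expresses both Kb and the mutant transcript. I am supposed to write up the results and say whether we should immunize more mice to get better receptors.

Before ordering mice, I need a target known to display this epitope. A transcript does not establish that, and pulsing skips processing. Four sensitive receptors failing together makes me question the carcinoma line. It may supply too little antigen for their avidity, or present this peptide poorly.

I will change both antigen level and background. I will overexpress the full-length mutant protein in the carcinoma and in unrelated Kb-positive fibroblasts, keeping the original line and mutation-free counterparts alongside. Then I will titrate TCR-positive effectors from 1:1 to 1:50 and read IFN-γ and viability.

A target counts once any of the four responds specifically to it. Only failure on such a target justifies dropping a receptor for nonrecognition. Anything that attacks mutation-free cells also goes.

The precedent I know concerns one hepatitis B epitope, and its cause is unsettled. I can check my own case by grading expression within one line, then comparing backgrounds at similar antigen and Kb levels. Any rescued receptor must still prove itself against unmodified tumor.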